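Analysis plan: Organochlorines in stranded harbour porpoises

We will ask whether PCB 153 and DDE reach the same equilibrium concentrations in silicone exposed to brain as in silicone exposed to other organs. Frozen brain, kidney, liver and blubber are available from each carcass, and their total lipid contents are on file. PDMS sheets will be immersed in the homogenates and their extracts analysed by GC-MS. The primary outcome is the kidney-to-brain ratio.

The usual calculation divides extracted amount by sheet mass, sometimes with a common allowance for absorbed lipid. However, that lipid brings contaminants with it, and its uptake can vary twofold or more among organs. An allowance proportional to tissue lipid also fails: we anticipate gains near 0.3% in brain but 0.6% in the leaner kidney. Every sheet will therefore be corrected by its own gain.

1. Sheets 125 and 350 µm thick will be solvent-cleaned, dried and weighed in replicate. A microbalance is required because 100 mg of silicone may gain just 0.3 mg. Tissue portions will be large enough to hold depletion under 5%.
2. Exposure will take place at 4 °C. Sheets will rest in oily blubber for two to three days. In lean homogenates, they will be moved eight to ten times a day for seven to nine days.
3. After wiping, a short water rinse and drying, each sheet will be reweighed and only then extracted. Its f is its mass increase divided by its initial mass, m.
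4. The blank-corrected amount A will be converted to polymer concentration as C = A / [m(1 + Kf)]. We will use compound-specific lipid/PDMS partition coefficients for K, defaulting to 23, and report KC as the lipid-based concentration.
5. Procedural blanks and replicates will establish weighing noise, especially in brain, where scatter may rival the gain. Matching corrected concentrations at both thicknesses will confirm equilibrium.
6. Ratios will be formed within each porpoise and presented with and without correction.

Omitting the correction would overstate concentrations by roughly 7% in brain, 15% in kidney and close to 30% wherever gains reach 1.2%. The primary ratio would be about 7% too high, enough to affect a small contrast.

The anticipated gains have limited support, and weight only approximates lipid. We will use the measured values even where an animal shows the opposite order.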